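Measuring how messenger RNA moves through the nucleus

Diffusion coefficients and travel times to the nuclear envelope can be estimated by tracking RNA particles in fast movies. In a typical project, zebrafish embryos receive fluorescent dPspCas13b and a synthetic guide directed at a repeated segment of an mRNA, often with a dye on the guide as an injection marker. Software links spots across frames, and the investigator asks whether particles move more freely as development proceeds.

Reliable tracks require good contrast, and a decisive choice is which end of the guide is modified. The protein recognizes the direct repeat, while the spacer offers a free end that tolerates additions. Cy3 at the spacer end generally sharpens spots. Cy3 at the end of the repeat can remove them, leaving the software to track aggregates and report their motion as that of mRNA. Neither picking the convenient end nor protecting both, as for Cas9, is a safe default.

First, establish the orientation. PspCas13b guides are modified at the 5′ end and RfxCas13d guides at the 3′ end, because that is where each spacer terminates.

Second, specify the PspCas13b guide with 5′ Cy3 and a native repeat bearing a free 3′ hydroxyl. Three terminal 2′-O-methyl phosphorothioate spacer nucleotides may accompany the dye, or replace it when no marker is needed.

Third, synthesize it on a conventional support. Introduce Cy3 as the final phosphoramidite with gentle deprotection, or attach its NHS ester through a 5′ amino linker, and then purify by HPLC.

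Fourth, form the complex from about 5.6 µM protein and 8.4 µM guide, and deliver about 1 nL at the one-cell stage. Include any reporter plasmid at 50 ng/µL.

Fifth, adjust the doses for contrast. A third as much guide may suffice. Surplus dPspCas13b brightens the background, although dRfxCas13d can benefit from a higher dose.

Sixth, validate against unmodified and non-targeting guides and by single-molecule FISH. Only then track nuclear puncta, using the protein channel and discarding the larger nucleolar aggregates. Guide fluorescence demonstrates delivery alone, and cytoplasmic Cy3 particles can be nonspecific.

The harm from altering the repeat is documented only narrowly, and its mechanism is unproven. Nonrepetitive targets and stages beyond gastrulation need their own validation with these controls before any diffusion estimate is trusted.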